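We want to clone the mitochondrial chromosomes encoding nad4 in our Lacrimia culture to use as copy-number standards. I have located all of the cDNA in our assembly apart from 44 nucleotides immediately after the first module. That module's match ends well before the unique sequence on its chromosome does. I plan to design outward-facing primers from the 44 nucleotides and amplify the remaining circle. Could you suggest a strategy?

Your first match stops with unique sequence still ahead of it, so you may already have that circle. Diplonemid module ends often carry dense A-to-I and C-to-U edits, which break alignments and would also spoil cDNA-based primers on DNA. Lay the 44 nucleotides, ungapped, against the DNA following that match and the DNA preceding the next module. Allow G in cDNA where the genome has A, and T where it has C. If one or both flanks account for them, extend the existing annotation. Pursue another chromosome only if this fails.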